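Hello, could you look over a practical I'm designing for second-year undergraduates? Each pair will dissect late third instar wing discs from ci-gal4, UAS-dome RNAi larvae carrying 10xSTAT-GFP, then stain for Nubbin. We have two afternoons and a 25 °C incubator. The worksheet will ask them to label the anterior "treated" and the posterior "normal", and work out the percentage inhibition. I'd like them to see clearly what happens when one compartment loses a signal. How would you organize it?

I would add a control cross and change the worksheet, because the half labelled "normal" responds too. JAK/STAT holds down expression of its ligand, Unpaired. Anterior dome RNAi lifts that restraint, so posterior signalling rises and ectopic Nubbin-positive wing tissue forms. Your students would overestimate inhibition.

1. Raise driver-only reporter larvae beside the experimental ones, and give every pair both genotypes.
2. For the main exercise, drive truncated Dome (UAS-domeΔCYT) with ci-gal4 at 25 °C. This inhibits anteriorly without ectopic wing. As it is considered milder than RNAi, confirm before term that anterior GFP drops. Tell students to expect a smaller anterior hinge.
3. Dissect and start staining on the first afternoon. Finish and image on the second, with settings fixed across genotypes.
4. Have students subtract background and calculate inhibition as 100 × (1 − experimental anterior/control anterior).
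5. Have them compare posterior GFP and Nubbin with the control posterior too.

Keep a few RNAi slides to demonstrate how neighbouring cells respond, and move the label "normal" to the driver-only discs.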